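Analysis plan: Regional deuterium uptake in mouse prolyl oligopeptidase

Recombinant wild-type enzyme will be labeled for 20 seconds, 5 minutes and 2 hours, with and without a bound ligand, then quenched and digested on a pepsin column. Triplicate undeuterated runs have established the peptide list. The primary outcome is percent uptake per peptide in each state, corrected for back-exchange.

Fully deuterated controls of this enzyme can lose proline- and alanine-containing peptides through self-cleavage, despite 6 M guanidine and its preference for short substrates. We will therefore pretreat one control with covalent inhibitor, confirming inhibition before denaturation, and another with solvent. Uptake will equal 100 × labeled mass increase/control mass increase. Susceptible peptides will use the inhibited control. The catalytic peptide, which the inhibitor may conceal, will use the solvent control if recovered. Because the evidence is only qualitative, we will compare both controls' intensities with the undeuterated runs. Peptides lacking any usable control will remain uncorrected.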